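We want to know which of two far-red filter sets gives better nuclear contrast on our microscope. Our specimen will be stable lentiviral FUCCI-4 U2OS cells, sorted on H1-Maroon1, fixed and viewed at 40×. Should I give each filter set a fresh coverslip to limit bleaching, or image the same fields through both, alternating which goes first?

Your cells will have grown with a label on their chromatin, and labels on active structures can shift the biology that they display. Indeed, stable H1-Maroon1 can impair U2OS proliferation. For cell-cycle timing, you would delete it before packaging, stage interphase with the other three reporters, and avoid sorting the often arrested, brightest Cdt1/SLBP cells as G1.

To mislead you, though, slow growth would have to enter the answer, and you are comparing pieces of glass. However long a nucleus took to get there, it offers both filters the same fluorophore.

Use the line as it is, and image the same fields, which removes differences in expression. Keep exposures short and equal, alternate the order to balance bleaching, and compare signal over background nucleus by nucleus.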